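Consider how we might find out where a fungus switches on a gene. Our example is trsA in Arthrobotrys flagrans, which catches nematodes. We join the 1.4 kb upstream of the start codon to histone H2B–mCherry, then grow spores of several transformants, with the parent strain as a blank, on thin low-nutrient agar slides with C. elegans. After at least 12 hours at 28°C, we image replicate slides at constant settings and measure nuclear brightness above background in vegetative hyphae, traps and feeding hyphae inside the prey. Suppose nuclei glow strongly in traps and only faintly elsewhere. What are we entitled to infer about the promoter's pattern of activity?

A nuclear reporter is easiest to read in cells that each have one nucleus and keep their contents to themselves. We are using it in a filamentous fungus, where compartments can hold several nuclei and are joined by septal pores, so we should ask whether the light stays where the gene was transcribed. Message, protein or whole nuclei could move, and H2B–mCherry is long-lived. But mixing would tend to blur a difference. To create this one, the fungus would have to gather labelled nuclei or protein selectively into traps, which is much less plausible than local expression. Carryover could more easily explain the faint signal in neighbouring hyphae.

The method also assumes that cells have had comparable chances to accumulate the label. Feeding hyphae are young and growing, so maturation time and dilution by nuclear division could make them look dimmer, and the worm's body may cost us some light. That limits what we say about weak or very recent activity inside the prey. It does little to explain the main contrast, because established vegetative hyphae are older than the traps they bear, lie in plain view, and are still faint.

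Finally, we need the glow to come from the reporter and reflect its promoter. The parent blank and the nuclear localization deal with autofluorescence, while agreement among several transformants makes an insertion-site effect unlikely.

We can therefore infer that, under these conditions, the 1.4 kb trsA upstream region drives expression preferentially in traps, with much lower output in vegetative hyphae and apparently in feeding hyphae. This fits a role at capture or early in the attack. We should call the pattern trap-enriched, since faint does not mean off, and remember that brightness records accumulated expression, without telling us exactly when transcription began or where the TrsA protein ends up.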